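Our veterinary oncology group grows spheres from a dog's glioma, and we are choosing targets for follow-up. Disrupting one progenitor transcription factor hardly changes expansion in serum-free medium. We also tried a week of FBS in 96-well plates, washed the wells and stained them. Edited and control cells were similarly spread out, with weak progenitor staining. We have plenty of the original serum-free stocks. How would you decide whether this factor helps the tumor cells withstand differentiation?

Move to flasks and score returning spheres after four to five weeks of continuous serum. A week captures the initial attachment, whereas resistant controls may regrow only after a prolonged die-off. Tiny wells can also miss these rare cells, and washing removes spheres.

The supporting evidence is narrow and mostly from human H3K27M cultures, so begin with a canine control pilot. Use it to set the endpoint, and abandon this readout if a few months bring no spheres.

For the comparison, dissociate your never-exposed stocks and put one million cells into each uncoated T25. Use DMEM/F-12 containing 10% FBS and leave out B27 and growth factors. Run stem-medium cultures alongside, since generally sick cells could also fail to form spheres. Add a guide-resistant rescue, accepting that it may restore only part of the response.

Persist when the cells start dying. Half-volume feeds twice weekly, with floating cells returned and no passaging, are sensible although not optimized. Take weekly images. At the endpoint, score ten random fields per flask, repeating the experiment independently three times. Calculate total spheres as mean count per field × flask area ÷ field area.

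Set aside flasks for RNA at the start, day 3 and week 10. Keep the final floating and adherent harvests apart, because attached controls can lose the factor and look edited. Assay the protein, a progenitor gene such as OLIG1 and a mesenchymal gene such as FN1, using reagents validated for dogs.

During weeks eight to ten, reseed each fraction in serum and in stem medium. Watch viability and sphere formation for another month, as attached controls may restart growth well ahead of knockouts.

Finally, grow 10 to 20 cultures from one to three cells apiece and challenge them likewise. Regrowth in nearly every control argues for plasticity rather than a rare resistant subclone.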